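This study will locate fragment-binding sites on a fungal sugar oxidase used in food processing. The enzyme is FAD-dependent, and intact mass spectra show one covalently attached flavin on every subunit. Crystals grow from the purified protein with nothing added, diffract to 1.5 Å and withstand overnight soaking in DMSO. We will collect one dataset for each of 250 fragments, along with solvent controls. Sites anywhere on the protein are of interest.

We will screen the existing crystals and run standard PanDDA analysis against a complete ground-state model. Co-crystallization with saturating cofactor is called for when an empty cofactor site leaves loops mobile, because their variation between crystals produces false events. Here every subunit carries covalently attached FAD, so the enzyme is already in its holo form and soaking cannot wash the flavin out. No supplement is needed. Events will be inspected as usual, and fragments will be modeled where the density supports them and reported as binders pending activity assays.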